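A transwell assay is meant to measure motility by counting the cells that cross a porous membrane. When the membrane is crowded, however, a more motile line can send fewer cells through, probably because its cells are also stickier and clump on top.

Likewise, a blood marker of bone breakdown can read high in dense-boned mice whose bone-dissolving cells barely work, probably because those cells are so numerous. Each readout mixes the intended property with another on which the groups differ.

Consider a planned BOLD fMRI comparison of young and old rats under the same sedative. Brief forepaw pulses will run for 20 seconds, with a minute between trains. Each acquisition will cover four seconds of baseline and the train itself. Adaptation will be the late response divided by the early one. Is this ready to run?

The ratio assigns every decline to one process, so any other influence will be counted under that name. The counterpart of stickiness or cell number is the undershoot following each pulse. In humans, undershoots accumulate and lower the plateau while barely touching the onset. Should old rats have weaker ones, they would seem to adapt less even with identical adaptation, and dividing by the early response would not help.

The plan is not ready, because recording stops before this suspicion can be checked. Scan through the rests, and confirm recovery to baseline. Choose onset, plateau and post-train offset windows from the pooled rat timecourse, since human timings may not transfer. Compare all three, and if offsets may differ, repeat the plateau comparison in animals matched on offset.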